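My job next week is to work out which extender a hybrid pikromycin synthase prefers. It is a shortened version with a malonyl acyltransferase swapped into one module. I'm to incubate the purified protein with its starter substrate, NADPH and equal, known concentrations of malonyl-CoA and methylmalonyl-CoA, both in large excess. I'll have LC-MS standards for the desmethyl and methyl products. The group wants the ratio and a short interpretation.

A product ratio arises as the synthase draws on the extenders around it and carries them through to finished molecules. It therefore depends on both the protein and what is available to it. To interpret the number, I need to know who sets that availability.

In propionate-fed E. coli K207-3, the host does. There, malonyl-CoA is limiting enough that this sort of hybrid can make mostly methyl product despite having a usable domain. If I were judging it from those cultures, I would add MatC and MatB and feed malonate before rejecting anything.

Here the protein is purified, and I pipette both extenders myself. Host supply plays no part, so I can run the assay as assigned and read it directly.

1. I'll prepare one mix containing buffer, starter substrate, NADPH and both extenders, and divide it among three reactions and the usual enzyme-free blank.
2. I'll start the reactions with equal amounts of synthase and hold them at the same temperature.
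3. I'll quench them at a fixed time, while both extenders remain in excess, and spin out the protein.
4. I'll run the samples by LC-MS and convert each product's peak area to a molar concentration using its own standard curve.
5. I'll divide desmethyl by methyl for each reaction, then calculate the mean and spread.

Since the extenders start at equal concentrations, the ratio needs no adjustment for input. A value well above one means that the hybrid preferentially turns malonyl units into product at that position under these conditions. A value near one means little preference, and a value well below one means that it favours methylmalonyl units.

I'll send the group both product concentrations, the ratio and the assay conditions, and state the preference that the ratio shows.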